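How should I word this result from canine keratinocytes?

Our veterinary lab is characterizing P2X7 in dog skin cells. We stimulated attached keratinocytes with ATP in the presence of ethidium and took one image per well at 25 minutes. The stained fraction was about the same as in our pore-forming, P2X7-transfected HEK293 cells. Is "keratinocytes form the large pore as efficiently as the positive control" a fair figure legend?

Matching counts arise whenever enough ethidium accumulates before the picture is taken. That can happen quickly through the large pore or slowly through a more restrictive route, so your legend overreaches.

Film both cultures, taking frames every few seconds, with ethidium in some wells and the bulkier TO-PRO-3 in others. Include vehicle and selective P2X7 antagonist controls, and compare when staining starts. The pore is supported if both dyes enter and the antagonist suppresses them. If only the HEK293 cells admit TO-PRO-3, write "ethidium permeability without detectable large-pore formation under these conditions."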